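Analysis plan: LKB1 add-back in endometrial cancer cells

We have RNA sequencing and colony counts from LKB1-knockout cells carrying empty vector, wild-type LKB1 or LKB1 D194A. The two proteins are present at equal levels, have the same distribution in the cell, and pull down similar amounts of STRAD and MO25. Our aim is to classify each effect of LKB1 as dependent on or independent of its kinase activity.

Rescue by a catalytic mutant is ambiguous when the mutant still works a little. LKB1 K78I keeps around 10% activity and can restore transcription and anti-PD-1 response while leaving tumor growth unchecked, so its rescue suggests only that little activity is needed. Our allele is D194A, which lacks the magnesium-binding aspartate and is inactive. We will therefore use the standard interpretation with the three existing lines.

1. We will select genes that clearly differ between wild type and vector.
2. We will calculate (D194A − vector)/(wild type − vector) from each gene's log expression, and separately from colony counts if wild type changes them. Confidence intervals will come from biological replicates.
3. We will classify values near zero as kinase-dependent and values near one as supporting kinase independence. Intermediate values will be reported as partial rescue.

We expect a largely knockout-like expression profile. Because abundance, localization and partner binding are normal, we will attribute failed rescue to the loss of catalysis.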